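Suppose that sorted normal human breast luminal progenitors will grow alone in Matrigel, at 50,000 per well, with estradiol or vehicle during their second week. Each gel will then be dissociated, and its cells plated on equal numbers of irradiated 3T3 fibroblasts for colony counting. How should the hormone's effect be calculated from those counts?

Colonies equal epithelial cells plated multiplied by colony-forming frequency, so each arm's frequency is its count divided by its input. That frequency reflects whatever acted in the gel. Feeders sharing the gel raise it themselves and hide most of estradiol's effect, although labs differ, so check any such coculture against equally seeded feeder-free gels.

Here, fibroblasts arrive only after treatment ends, equally for every arm, and this readout detects the roughly twofold response. Proceed as planned, dividing the estradiol frequency by the vehicle frequency.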